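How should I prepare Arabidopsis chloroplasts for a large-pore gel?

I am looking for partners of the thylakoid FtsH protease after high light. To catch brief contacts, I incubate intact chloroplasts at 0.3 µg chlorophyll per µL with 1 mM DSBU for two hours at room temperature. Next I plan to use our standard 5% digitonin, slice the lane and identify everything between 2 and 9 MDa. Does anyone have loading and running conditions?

Change the detergent first. Chloroplasts treated with DSBU become largely resistant to digitonin, even at 5%. Dodecyl maltoside recovers little in your mass window, and Triton X-100 helps only somewhat. Your assemblies are now covalently tied, so extract them with 1% SDS.

Mix the suspension 1:1 with 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. Leave it for 20 minutes at room temperature, clear it at 20,000 × g for two minutes, and load the equivalent of 20 µg chlorophyll. SDS provides the charge, so skip Coomassie in the sample and replace it with 0.1% SDS in the cathode buffer. Go from 0 to 100 V in 45 minutes and on to 460 V over 18 hours.

Run a lane without DSBU to see whether the heavy FtsH signal depends on linking. Judge recovery by MS, as staining can be deceptively faint, and back candidate partners with interprotein cross-links. Better recovery does not prove native structure.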